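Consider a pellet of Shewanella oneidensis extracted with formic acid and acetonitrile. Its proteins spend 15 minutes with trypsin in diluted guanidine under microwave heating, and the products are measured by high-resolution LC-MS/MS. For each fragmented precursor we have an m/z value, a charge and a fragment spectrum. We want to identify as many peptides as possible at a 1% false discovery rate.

Suppose trypsin cuts each eligible site independently with probability p. A peptide contains more than k missed cleavages when the first k + 1 sites after its start all survive, which has probability (1 − p)^(k + 1).

For an illustrative thorough digest with p = 0.9, the customary k = 2 excludes one peptide in a thousand. If brief digestion gives p = 0.2, it excludes about half. Excluded sequences are never candidates, so the identifications cannot expose the loss.

Real sites differ, and detection depends on size, so k must come from the data. Each surviving site lengthens the peptide, making mass an independent clue. Since an ion carries z protons, M = z × (m/z − 1.0073). Plot this for all fragmented precursors. Near-complete cleavage leaves few above 3,000 Da.

A large heavy population calls for k = 5, a ceiling near 6,000 Da, and matching length and charge ranges. Expect roughly two and a half times the peptides, as a lightly tested guide. Check by varying only k, from two through five and onward while counts rise, then adopt the smallest value near the plateau.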